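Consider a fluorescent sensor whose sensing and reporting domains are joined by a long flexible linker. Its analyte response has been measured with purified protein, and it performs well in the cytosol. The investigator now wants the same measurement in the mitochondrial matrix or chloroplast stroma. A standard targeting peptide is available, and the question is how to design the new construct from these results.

An organelle signal requires expression, import and sensing. Purified protein tests sensing, and cytosolic recordings add expression, but neither tests import. A linker can therefore pass both checks and still prevent targeting. NTRC–roGFP2, an NADPH sensor, behaves this way with 45 Gly/Ser/Ala residues, yet with 30 it enters both organelles and senses equally well. It follows that shortening comes before untested changes of presequence or linker composition. Start near 30 residues. Since this rests on one sensor, and excessive shortening could hinder domain contact, compare two or three lengths, including the original, for localization and response.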